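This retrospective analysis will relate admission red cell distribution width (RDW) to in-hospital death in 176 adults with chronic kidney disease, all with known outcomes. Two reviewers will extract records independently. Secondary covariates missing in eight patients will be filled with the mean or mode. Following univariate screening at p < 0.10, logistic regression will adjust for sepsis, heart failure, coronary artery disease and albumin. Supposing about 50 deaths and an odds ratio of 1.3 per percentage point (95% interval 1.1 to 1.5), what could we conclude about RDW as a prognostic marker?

Let's follow the measurement from the blood tube to the model and ask what else each step does. EDTA prevents clotting, but red cells swell during prolonged storage in it, which can raise RDW. To create our association, delays would have to be concentrated among patients who later died. Admission counts are usually run promptly, so we expect a little noise at most. Record extraction then simply copies the value, with two reviewers catching slips.

Next we fill the gaps. Using the mean or mode keeps everyone in the model, but it also makes eight patients look typical when they may have had low albumin or sepsis. RDW could then take credit for some of their risk. However, that is only 4.5% of the cohort, including roughly two or three deaths at the overall rate, and their RDW and outcomes are untouched. To explain an odds ratio of 1.3, those few would need extreme RDW values, disproportionate mortality and badly misassigned covariates. A small shift is far likelier, and refitting on the 168 complete records would show its size.

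Then we screen and adjust. Screening can drop a real confounder and make estimates somewhat optimistic. Still, RDW was our question from the start, and 50 deaths for five predictors is a workable ratio. Anaemia, iron status or kidney disease stage may explain part of the link, but a marker can be prognostic precisely because it reflects such illness.

We can conclude that higher admission RDW is associated with in-hospital death in this cohort, independently of sepsis, heart failure, coronary artery disease and albumin. Each percentage point carries about 30% higher odds of death, with an interval of 10% to 50%. That supports RDW as a candidate prognostic marker, with clinical use depending on added predictive value and validation elsewhere.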